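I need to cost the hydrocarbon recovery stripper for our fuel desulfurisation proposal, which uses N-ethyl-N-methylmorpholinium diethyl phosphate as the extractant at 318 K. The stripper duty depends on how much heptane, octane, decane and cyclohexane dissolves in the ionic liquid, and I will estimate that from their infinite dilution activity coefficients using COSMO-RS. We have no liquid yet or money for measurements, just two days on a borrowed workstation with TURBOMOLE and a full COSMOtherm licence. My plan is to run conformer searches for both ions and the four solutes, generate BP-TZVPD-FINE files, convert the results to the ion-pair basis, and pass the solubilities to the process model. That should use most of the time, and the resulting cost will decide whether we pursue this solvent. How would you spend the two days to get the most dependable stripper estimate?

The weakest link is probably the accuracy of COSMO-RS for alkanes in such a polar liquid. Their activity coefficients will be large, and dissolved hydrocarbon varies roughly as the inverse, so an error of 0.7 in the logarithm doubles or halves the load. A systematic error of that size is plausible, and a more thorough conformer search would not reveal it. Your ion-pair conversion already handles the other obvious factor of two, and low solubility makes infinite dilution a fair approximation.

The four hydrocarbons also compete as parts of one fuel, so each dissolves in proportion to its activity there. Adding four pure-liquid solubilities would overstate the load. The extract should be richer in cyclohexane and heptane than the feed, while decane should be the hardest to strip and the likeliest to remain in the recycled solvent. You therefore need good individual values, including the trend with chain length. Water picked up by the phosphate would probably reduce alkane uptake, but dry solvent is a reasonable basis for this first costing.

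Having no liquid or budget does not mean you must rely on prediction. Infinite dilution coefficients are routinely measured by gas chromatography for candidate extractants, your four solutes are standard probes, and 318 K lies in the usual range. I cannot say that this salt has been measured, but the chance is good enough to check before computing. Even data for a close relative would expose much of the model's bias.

That bias also depends on the level you choose, so should the two days go to FINE at all? For hydrocarbons in diethyl phosphate salts, BP-SVP-AM1 tends to be closer, although somewhat low, which one learns only from comparison with measurements. FINE can put alkane coefficients roughly ten times too high, and decane higher still. You would then predict far too little of the very compound that is hardest to strip, and the solvent would look misleadingly cheap.

Make BP-SVP-AM1 your working level, generating both ions and all four solutes from AM1 geometries with BP/SVP single points. Since other labs report mixed results, use the rest of the first day to test it, BP-TZVP and FINE against any published hydrocarbon coefficients in a diethyl phosphate liquid. Switch only if another level gives a smaller logarithmic error, and use measured values directly if they cover your salt. Give the second day to the process model, with ion-pair coefficients and the real fuel composition, and see whether the decision survives at least halving and doubling the dissolved load.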